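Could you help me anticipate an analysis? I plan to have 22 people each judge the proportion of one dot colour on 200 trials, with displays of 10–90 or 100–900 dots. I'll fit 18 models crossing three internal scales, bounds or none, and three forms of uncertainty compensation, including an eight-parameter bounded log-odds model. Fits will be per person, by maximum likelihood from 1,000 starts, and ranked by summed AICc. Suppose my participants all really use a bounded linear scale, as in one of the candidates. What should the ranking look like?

I start with what a participant experiences. A display appears, she forms an impression of the proportion, clips it at her bounds, adjusts for uncertainty and responds. Over 200 trials she may tire or occasionally slip, but nothing in that sequence obviously pushes her from a linear scale to a log-odds one. Her responses should still carry the signature of the assumed process: a roughly straight middle section with flattening beyond the bounds.

Could the eight-parameter bounded log-odds model imitate her well enough to win? Log-odds is nearly linear between about 0.25 and 0.75, so with narrow bounds or noisy responses the two could fit almost equally. But imitation only earns a tie in likelihood. To win systematically, the wrong model must absorb more noise than its penalty allows. At 200 trials, going from seven parameters to eight costs about 2.2 AICc units, while a superfluous parameter typically recovers about one. Across 22 people, that leaves a needlessly larger model roughly 25 units behind. Against a log-odds model with the same parameter count, there is no penalty difference, but any mismatch in curvature accumulates over 4,400 trials in favour of the true scale. Confusion in individuals is therefore plausible, whereas a decisive group reversal is unlikely.

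I also wonder whether the bounds could trap the optimiser in local maxima. That would have to handicap the true model repeatedly, and 1,000 starts per fit makes it improbable.

So I expect the generating bounded linear model, with the correct compensation form, to rank first. Its bounded relatives, including the log-odds model, should follow, with unbounded models well behind if the stimuli extend appreciably beyond people's bounds. Some individuals will favour a neighbouring model, and narrow bounds would shrink the lead, but the summed ranking should recover the bounded linear scale.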